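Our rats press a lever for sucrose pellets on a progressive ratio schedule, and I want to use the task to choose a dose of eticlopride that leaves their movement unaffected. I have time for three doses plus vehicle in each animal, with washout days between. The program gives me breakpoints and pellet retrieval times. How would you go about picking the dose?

Most people would take the highest dose that leaves breakpoint and retrieval time unchanged, but that could select a dose that reduces movement. In well-trained male mice on a touchscreen version of the task, sulpiride can cut activity by about 30% without clearly changing either measure. It doesn't happen with every regimen, so treat it as a risk to check with your rats, levers and antagonist.

1. Fit photobeams or an overhead camera, and record activity at both ends of the chamber during the task.
2. Decide beforehand how large a change would matter. Counterbalance dose order and hold the injection delay constant.
3. Express activity per minute, since sessions may differ in length.
4. For each rat and dose, calculate 100 × (drug − vehicle) / vehicle separately for activity at each end, breakpoint and retrieval time.
5. Compare the changes with confidence intervals. Slowing lowers rates and lengthens retrieval.

Reject any dose that clearly lowers activity, however normal the pressing looks. Choose the highest dose whose activity and retrieval intervals exclude meaningful slowing.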